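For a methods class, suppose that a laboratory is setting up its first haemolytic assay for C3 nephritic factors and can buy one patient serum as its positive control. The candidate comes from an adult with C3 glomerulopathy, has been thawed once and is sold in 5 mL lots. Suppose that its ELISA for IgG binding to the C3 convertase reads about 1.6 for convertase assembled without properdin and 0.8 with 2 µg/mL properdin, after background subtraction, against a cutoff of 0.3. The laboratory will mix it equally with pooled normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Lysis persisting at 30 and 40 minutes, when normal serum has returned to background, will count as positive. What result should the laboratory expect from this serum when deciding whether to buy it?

Does an ELISA well above cutoff mean that I should expect persistent lysis? That is the natural reading, but the ELISA measures binding, whereas the haemolytic assay requires enough stabilised convertase to survive 30 to 40 minutes among serum regulators.

Could the sample or procedure spoil the result? One thaw should hardly affect IgG. The patient may have depleted C3, but the normal serum replenishes it, and C5 blockade prevents premature lysis. None of these worries me much.

Which ELISA condition better represents the assay, then? It is the one with properdin, because the normal serum supplies it. Adding properdin halves the signal, from 1.6 to 0.8. Since properdin stabilises the convertase, I would have expected it to preserve the antibody's target. The fall suggests that it competes with the antibody or alters its epitope, although a plate artefact is possible.

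Isn't 0.8 still comfortably above 0.3? It is, but only at 2 µg/mL properdin. Normal serum contains roughly 5 to 25 µg/mL, and the patient's serum adds its own. Dilution in the assay could bring that near the ELISA concentration, but properdin also accumulates on C3b-coated cells. I therefore cannot assume that the inhibition stops at half, or that the remaining binding stabilises anything.

Could the serum work anyway? Yes, because a small population of very stable convertases can sustain lysis. However, neither the diagnosis nor the ELISA establishes that, and a laboratory running its first assay could not distinguish an unsuitable control from a failed method.

What would I tell the laboratory to expect? I would expect weak or absent persistence, with lysis at or near background by 30 to 40 minutes, despite the positive ELISA. I hold that as only somewhat more likely than a clear positive. I would not buy the 5 mL lot unless a small aliquot first shows persistent lysis in this same mixed-serum format, ideally in a laboratory where the assay already works.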